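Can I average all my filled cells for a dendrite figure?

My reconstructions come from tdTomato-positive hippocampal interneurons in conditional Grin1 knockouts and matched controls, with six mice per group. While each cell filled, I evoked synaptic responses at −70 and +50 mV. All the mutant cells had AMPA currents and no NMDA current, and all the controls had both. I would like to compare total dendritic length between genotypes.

Best answer: Averaging all labeled cells is standard, and its weakness is that the reporter can mark cells that still have working receptors. With Htr3A-Cre, for example, around half of labeled neurogliaform cells retain control-range NMDA/AMPA ratios, which dilutes the effect unless they are analyzed separately.

However, every mutant cell you reconstructed lacked synaptic NMDA current, so you have no such subgroup. Pool them as planned. Average dendritic length within each mouse, compare the six mutant values with the six control values, and give the difference with a confidence interval.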